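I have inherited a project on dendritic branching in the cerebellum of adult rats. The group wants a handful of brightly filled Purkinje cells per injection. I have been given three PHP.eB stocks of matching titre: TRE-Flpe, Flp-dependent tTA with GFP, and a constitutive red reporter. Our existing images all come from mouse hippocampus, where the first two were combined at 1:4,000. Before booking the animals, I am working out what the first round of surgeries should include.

Both the cell type and the species are changing, so I cannot trust the old mixture. GFP appears only after leaked Flpe activates an amplifier, and cells differ in how easily this happens. Even in mice, Purkinje cells need around 1:30 driver to amplifier, over a hundred times our present dose. That estimate has a narrow basis and may not hold in rats.

I will therefore treat these cells as untested and cover 1:3, 1:30, 1:300 and 1:3,000 in replicate. Each tube gets 3 µl of amplifier, 1 µl of half-strength red reporter and 1 µl of driver, either neat or diluted 10-, 100- or 1,000-fold. Serially diluting a finished mixture would be easier, but it would leave the ratio unchanged while nonlinearly reducing activation.

I will start with 250 nl per site and read native fluorescence at three weeks, counting the fraction of red Purkinje cells that are green. Then I will refine around whichever ratio leaves distinct trees near the injection centre. Weak red signal, or no green at any ratio, would make me check delivery and consider another serotype.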